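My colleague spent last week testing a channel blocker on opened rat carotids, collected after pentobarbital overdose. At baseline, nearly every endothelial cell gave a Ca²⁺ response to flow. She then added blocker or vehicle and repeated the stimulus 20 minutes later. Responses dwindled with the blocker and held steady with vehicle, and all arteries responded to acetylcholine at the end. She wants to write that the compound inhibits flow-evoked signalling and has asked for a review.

Her conclusion is sound. Certain pentobarbital preparations used for euthanasia can suppress flow signalling in washed arteries that still pass an acetylcholine test. When that happens, however, the tissue is almost silent from the very first flow stimulus. Her arteries responded throughout the field at baseline, which shows directly that her product left the response available to study. She should proceed with the usual analysis, expressing each second response relative to its own baseline and comparing blocker with vehicle across rats. She can name the product in her methods and write up the result.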